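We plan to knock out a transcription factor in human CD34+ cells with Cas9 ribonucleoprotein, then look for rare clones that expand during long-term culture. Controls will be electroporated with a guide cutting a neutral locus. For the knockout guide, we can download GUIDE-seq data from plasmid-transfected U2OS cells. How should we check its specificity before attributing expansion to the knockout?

Best answer: Many would worry first that electroporation and DNA damage alter growth, but your cutting control accounts for that.

I'd focus on the fact that your available evidence was gathered in different material under different treatment. An inventory of side effects reflects where and how it was compiled, so eliminating everything on it needn't eliminate what happens in your own experiment.

The U2OS inventory may lack breaks too infrequent to capture a tag. Your cells may also favour other sites, conceivably through chromatin, repair or delivery. A missed edit may well do nothing, but since you're selecting rare clones, one that aided growth could be credited to your gene.

Limited evidence shows that primary cells can be edited at computationally predicted sites despite being clean at every cell-line GUIDE-seq hit. So supplement the download with a genome-wide search, permitting three mismatches in the 19 bases nearest the PAM. Deep-sequence both sets in your own edited CD34+ cells and matched controls, and verify weak signals in another donor. If any site is edited, genotype it in the expanded clones and try high-fidelity Cas9, resequencing to see whether that edit disappears while knockout efficiency holds.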